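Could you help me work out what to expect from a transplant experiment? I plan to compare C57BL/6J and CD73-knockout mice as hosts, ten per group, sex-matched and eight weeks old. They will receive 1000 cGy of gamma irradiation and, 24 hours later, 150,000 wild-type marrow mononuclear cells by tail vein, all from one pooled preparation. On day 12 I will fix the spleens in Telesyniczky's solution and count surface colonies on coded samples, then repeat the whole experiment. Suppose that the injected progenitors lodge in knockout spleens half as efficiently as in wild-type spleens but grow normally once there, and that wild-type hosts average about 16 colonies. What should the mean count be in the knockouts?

Expect a mean of about 8 colonies per knockout spleen.

Each colony arises from a single lodged progenitor, so halving lodgement halves the count. Because growth afterwards is normal, the colonies should be of ordinary size and just as visible on day 12. A wild-type count of 16 is also low enough that merging should cause little undercounting.

Surviving host progenitors could form identical-looking colonies, but they would need to contribute several per spleen to obscure this difference. A dose of 1000 cGy is lethal conditioning for mice on this background and typically leaves well under one endogenous colony per spleen. Even a background of one in both groups would only move the knockout mean to 8.5, since you would be halving 15 donor colonies and adding one back.

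With roughly Poisson scatter, most knockout spleens should carry about 5 to 11 colonies. Ten mice give a standard error of roughly one colony, a little more with injection variability, so the twofold difference should be clear in both runs.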